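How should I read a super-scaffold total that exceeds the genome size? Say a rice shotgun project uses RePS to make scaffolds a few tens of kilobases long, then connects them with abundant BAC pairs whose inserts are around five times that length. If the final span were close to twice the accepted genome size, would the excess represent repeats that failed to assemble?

Pairs that long link scaffolds several positions apart, leaving immediate neighbors unordered. With RePS in rice, this can nearly double the span even when ends are abundant, so I would read your excess as inflation. The skipped scaffolds probably build interleaved chains, each treating the others' sequence as empty space. Unassembled repeats are already counted in an independently measured genome size.

Go back to the plasmid scaffolds and add intermediate links. Align them to a close, collinear relative's assembly, which can be a fragmented draft. Wherever unique anchors make two scaffolds consecutive and at least two pieces of evidence agree, join them. Use the relative's order, orientation and approximate spacing without copying any bases, and leave that spacing out of genome size estimates. Lacking a relative, try 40 kb fosmid ends first.

Then add the BACs, anchor to the map, and recheck span and marker order. Discard the doubled figure and work from the rebuilt assembly.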